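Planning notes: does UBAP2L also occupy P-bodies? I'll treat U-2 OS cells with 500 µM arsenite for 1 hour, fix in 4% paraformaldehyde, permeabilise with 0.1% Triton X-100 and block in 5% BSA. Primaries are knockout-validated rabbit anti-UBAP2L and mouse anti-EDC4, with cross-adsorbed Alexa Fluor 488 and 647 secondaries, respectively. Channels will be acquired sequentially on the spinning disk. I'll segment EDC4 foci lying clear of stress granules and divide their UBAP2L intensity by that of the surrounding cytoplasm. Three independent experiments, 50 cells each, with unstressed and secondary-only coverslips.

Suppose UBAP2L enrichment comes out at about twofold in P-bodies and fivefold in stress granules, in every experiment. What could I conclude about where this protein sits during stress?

Between the living cell and your ratio, the first place UBAP2L could be lost is fixation and permeabilisation. If soluble protein washed out while granule-bound protein stayed, enrichment would be inflated. Creating a twofold ratio from nothing would require losing about half the surrounding pool while sparing the P-body pool, which is unlikely with mild Triton applied after 4% paraformaldehyde.

The retained protein then becomes fluorescence, and bright EDC4 foci might contribute to the UBAP2L channel. However, Alexa Fluor 647 is barely excited at 488 nm and emits far outside a green filter, and you are acquiring sequentially, so bleed-through could not plausibly double the signal. Knockout validation and cross-adsorbed secondaries also make antibody cross-reaction unlikely.

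Finally, that light is assigned to a mask. P-bodies often dock against stress granules after arsenite, so some granule light could land in a P-body measurement. A fivefold granule has an excess of four cytoplasmic units, and roughly a quarter of that intensity would have to reach the average P-body to explain your result. That could happen at touching foci, but you are excluding those. An occasional granule above or below the plane is unlikely to account for the whole population, and neighbouring z-planes would reveal it. Blur also spreads light out of objects as small as P-bodies, which tends to understate their enrichment.

You could conclude that, after arsenite treatment, UBAP2L concentrates strongly in stress granules and also occupies EDC4-positive P-bodies that are separate from them. The twofold and fivefold values describe local staining intensity, so much of the total protein may still be in the far larger volume of diffuse cytoplasm. Docked P-bodies are left out of this measurement, and your unstressed coverslips will show whether the P-body association is induced by stress or already present.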